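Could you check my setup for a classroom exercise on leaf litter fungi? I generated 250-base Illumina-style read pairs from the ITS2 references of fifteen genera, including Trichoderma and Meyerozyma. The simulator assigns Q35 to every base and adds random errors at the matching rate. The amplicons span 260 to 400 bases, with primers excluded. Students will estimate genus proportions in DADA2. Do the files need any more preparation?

Use the files as they are in the ordinary DADA2 ITS workflow. Extra trimming by sliding window matters when real reads from particular fungi turn unreliable partway through and are selectively thrown out. Your simulator gives every position in every genus the same quality, so this cannot happen, even to Trichoderma. Have students filter with truncLen=0, truncQ=2 and maxEE=c(2,2), learn the errors, denoise, merge and assign taxonomy. Your longest amplicon leaves 100 bases of overlap, which is ample. They can then compare their estimates with your input proportions.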